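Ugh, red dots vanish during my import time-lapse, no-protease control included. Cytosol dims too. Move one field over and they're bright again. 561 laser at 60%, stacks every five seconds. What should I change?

That's almost certainly photobleaching. The cytosol dims along with the dots, the control does it too, and unexposed fields are still bright, so cut the total light dose.

Start with the 561 at about 10 to 15%, exposures of 50 to 100 ms and one stack every 30 to 60 seconds, which is usually enough for import over tens of minutes. Use fewer slices, around 0.5 µm apart, and recover signal with 2 × 2 binning if the dots stay resolved. Percentages vary between microscopes, so settle on the lowest power that gives measurable dots. Focus in brightfield, and check that the laser is off between exposures.

Test this on the no-protease control for the full duration, then image an untouched neighbouring field. Aim for less than about 10% difference in brightness. If it still fades, take fewer time points or use a fresh field for each, provided you don't need to follow individual cells. If the dots blur or come back on refocusing, turn on the focus lock as well.

Use identical settings for all samples, and only correct mild residual bleaching against the control. I'd repeat the existing runs, since bleaching that heavy can mimic protease-dependent loss and may have stressed the cells.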